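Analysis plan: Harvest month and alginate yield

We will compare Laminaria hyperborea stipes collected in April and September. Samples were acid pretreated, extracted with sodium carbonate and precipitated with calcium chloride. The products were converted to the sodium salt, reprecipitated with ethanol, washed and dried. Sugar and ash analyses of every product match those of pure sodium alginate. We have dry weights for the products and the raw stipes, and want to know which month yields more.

A precipitate's weight measures alginate only to the extent that the precipitate consists of alginate. That becomes a problem when calcium is added directly to a mild acid or alkali extract, where other material can dominate the pellet. These products were carbonate extracted and reprecipitated, and their composition has been verified, so weighing is appropriate.

We will calculate sodium alginate yield (%) as 100 × dry product mass ÷ dry raw stipe mass. We will then report the difference between monthly means with its confidence interval, without further adjustment for composition.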